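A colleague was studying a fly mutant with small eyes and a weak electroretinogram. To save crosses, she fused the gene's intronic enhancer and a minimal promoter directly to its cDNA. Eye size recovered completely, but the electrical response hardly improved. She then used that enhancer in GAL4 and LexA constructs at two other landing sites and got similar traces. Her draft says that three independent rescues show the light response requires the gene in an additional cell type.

That conclusion could assign the gene to cells that never needed it. All three constructs contain one enhancer fragment, and such a fragment can cause a defect of its own, even in otherwise normal flies. It would then conceal a successful rescue in every design that carries it. Normal eye size does not clear it of affecting physiology.

She should record from flies with an intact gene carrying each driver without an effector, matching the rescue's copy number and using background-matched controls. For the direct fusion, the equivalent control is the construct without its cDNA. Weak traces across these lines would implicate the fragment, especially if another enhancer in the same vector and site is harmless.

Next she should rescue with an unrelated enhancer that demonstrably covers the candidate cells and leaves the recording normal by itself. None of the original constructs should remain in those flies. Full recovery would undercut her argument for a missing cell type.

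Nobody knows how often fragments interfere. If hers prove innocent, coverage is worth revisiting, alongside dose, timing, isoform and background.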